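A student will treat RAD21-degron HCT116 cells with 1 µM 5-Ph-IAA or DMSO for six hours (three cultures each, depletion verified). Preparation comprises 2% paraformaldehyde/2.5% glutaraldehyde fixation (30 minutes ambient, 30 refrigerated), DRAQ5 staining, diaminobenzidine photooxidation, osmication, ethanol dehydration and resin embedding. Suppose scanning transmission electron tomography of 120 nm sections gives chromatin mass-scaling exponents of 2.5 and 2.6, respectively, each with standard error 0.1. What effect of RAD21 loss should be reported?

Let's put the difference on the board first. Depleted minus control is −0.1, and combining the two standard errors gives about 0.14. If those errors describe variation between the three cultures per arm, our 95% interval runs roughly from −0.5 to +0.3.

Now suppose we report no detectable change and turn out to be wrong, despite verified depletion and a good DMSO control. Which step could have fooled us? Both arms pass through fixation, dehydration and embedding, so neither shows what preparation does to living chromatin. Some rearrangement and shrinkage certainly occur. However, a shared offset cancels in the comparison, and uniform shrinkage rescales distances without changing a power-law exponent. To hide a true difference of, say, 0.4, preparation would have to erase three quarters of it by driving the two states towards the same structure. Glutaraldehyde at 2.5% crosslinks cultured cells rapidly and extensively, acting on histones and other abundant proteins that remain after RAD21 is removed. We cannot exclude subtle distortion, but we have no particular reason to expect one so large and selective.

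Could we instead be missing a change because of what we measure? A 120 nm section reports local packing over tens of nanometres up to about a hundred. Cohesin loss can abolish loops and alter which loci meet while leaving that local packing much the same. Similar exponents are therefore biologically reasonable, and they give us no cause to suspect failed depletion or preparation.

We should report that six hours of RAD21 depletion produced no detectable change in the chromatin mass-scaling exponent: 2.5 ± 0.1 versus 2.6 ± 0.1, a difference of −0.1 ± 0.14 (standard error). Modest changes remain compatible with the interval, and the conclusion applies to local packing as measured in these fixed cells.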